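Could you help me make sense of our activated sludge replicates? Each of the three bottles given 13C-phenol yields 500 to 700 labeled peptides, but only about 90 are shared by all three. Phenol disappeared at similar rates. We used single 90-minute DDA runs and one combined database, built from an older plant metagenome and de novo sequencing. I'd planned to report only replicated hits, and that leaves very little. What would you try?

I'd replicate at the level of taxa or proteins. The poor overlap most likely reflects DDA sampling of a very complex mixture, made worse because 13C broadens envelopes and disrupts precursor assignment. Similar phenol removal is reassuring, though different degraders could achieve it.

1. Check whether missing peptides were unidentified or identified but called unlabeled. The former points to sampling, the latter to thresholds or biology. Similarly poor overlap among unlabeled peptides of comparable intensity also supports sampling.

2. Pool identifications, align retention times and extract isotope envelopes from every bottle. An unlabeled phenol or time-zero sample makes the best reference, and running it through label detection estimates false positives.

3. Inject one digest twice more. If repeat injections overlap as poorly as the bottles do, the problem is analytical.

4. Compare metagenome and de novo hits separately. Merge I/L variants and modified forms, which can make one peptide look like several. If the same precursor gets different sequences across bottles, wrong same-mass predictions may be outscoring the true one. Filter predictions more strictly (try above 0.99 for Casanovo), search again and see whether overlap improves, since filtering the results won't recover displaced matches.

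Report taxa supported by at least two or three labeled peptides in each bottle, even if the peptides differ, with enrichment shown per bottle. Keep the 90 as a core set.

If coverage remains thin, fractionate an unlabeled sample to build a deeper library or use longer gradients. Sequence the current sludge if the old metagenome explains few good spectra.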